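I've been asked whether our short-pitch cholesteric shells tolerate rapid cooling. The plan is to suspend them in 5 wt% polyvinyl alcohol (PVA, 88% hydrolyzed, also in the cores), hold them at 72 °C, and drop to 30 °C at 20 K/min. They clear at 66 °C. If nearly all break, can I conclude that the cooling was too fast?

The drop combines speed with a return from disorder to order. That return alone might defeat a stabilizer, if pieces of it lodge in the disordered liquid and are then turned out, uncovering the surface. The mechanism is conjecture, with PVA's acetate groups as the candidates, but the failure is known. At 5 wt%, 80–89% grades give shells that can withstand heating yet rupture seconds after reordering. I'd be blaming the rate, and could waste weeks on gentler ramps.

To test speed, I need shells that can cross 66 °C downward at all. That means at least 98% hydrolyzed PVA, at 5 wt% in both phases, dissolved at 90–95 °C. I'll lose most or all of the anchoring switch near clearing, which this job doesn't require. I'll count survivors after a slow cycle first, then try 20 K/min on a fresh sample, and attribute only the additional losses to speed.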